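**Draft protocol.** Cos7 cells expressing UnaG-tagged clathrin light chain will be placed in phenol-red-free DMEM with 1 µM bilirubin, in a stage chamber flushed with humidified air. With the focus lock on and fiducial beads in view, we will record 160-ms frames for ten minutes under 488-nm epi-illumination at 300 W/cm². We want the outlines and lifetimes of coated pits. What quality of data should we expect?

**Comments.** Drift is the obvious concern over ten minutes, but the focus lock and beads take care of it.

The air supply is more consequential, because it feeds the reaction that turns the label off. Wherever photo-oxidation ends emission, speeding it up leaves less signal per molecule, and the accompanying reactive oxygen probably harms living material too. In this chamber UnaG will switch off at about 30 per second, so a typical molecule will shine for a fifth of a frame while background accumulates throughout. Outlines will be poorly sampled. If illumination arrests the cells, as it does unprotected ones, pits may also appear falsely long-lived.

UnaG should be imaged with both a scavenger and bilirubin. Blinking persists, off-switching falls to about 6 per second, and frames of this length collect roughly 1,200 photons per event. Cos7 cells then survive over three hours after as much as 15 minutes of this light. Revise as follows.

1. Omit the air flush, and prepare phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8 and 2% w/v glucose.
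2. Just before recording, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 1 µM bilirubin.
3. Image in a generous volume, lowering bilirubin towards 0.3 µM if spots overlap.
4. Restore growth medium, and compare movement and viability in illuminated and unilluminated cells for several hours.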